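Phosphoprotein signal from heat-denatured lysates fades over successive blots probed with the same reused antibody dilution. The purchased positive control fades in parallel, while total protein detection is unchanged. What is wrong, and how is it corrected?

The reused phospho-antibody dilution is most likely exhausted or degraded. The purchased control fading in parallel argues against your lysates, and steady total protein detection clears the transfer and any shared reagents.

Make a fresh dilution in 5% BSA/TBST and compare it with the old one on duplicate strips of the control at the same exposure. If signal returns, reprobe the faded membranes and limit future reuse to two or three rounds, storing at 4°C with 0.02% azide (kept out of HRP secondaries). Use fresh dilutions for quantitative work.

If both strips are weak, try a new primary aliquot, and replace the secondary if it differs from the one used for total protein. Failing that, thaw an unused control, since repeated thawing and reheating can damage control and samples alike.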